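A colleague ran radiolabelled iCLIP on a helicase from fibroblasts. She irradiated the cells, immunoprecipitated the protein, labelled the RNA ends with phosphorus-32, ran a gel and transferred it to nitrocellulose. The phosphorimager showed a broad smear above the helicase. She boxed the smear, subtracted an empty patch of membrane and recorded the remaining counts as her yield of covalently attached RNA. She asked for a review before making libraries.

Repeat the pull-down with an equal amount of unirradiated cells in the neighbouring lane. Nitrocellulose can hold RNA that was never crosslinked, and a phosphorimager counts it like any other. An empty patch received no sample, so subtracting it misses this RNA.

Use the membrane intended for libraries. On one unsaturated scan, box the excision region in both lanes, subtract local background and divide irradiated by unirradiated counts. The reciprocal estimates the UV-independent share. Expect a little under a tenth, occasionally a fifth or more, depending on supplier and product. Those expectations rest on limited evidence with biotin labelling, so rely on your own measurement.

If the ratio is below roughly five, split both samples across two products. A drop in unirradiated signal implicates the membrane, whereas two faint lanes suggest poor crosslinking or recovery. A product carrying less RNA of its own may retain more of yours.

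Such background generally changes eCLIP enrichment little, but that reassurance may not cover iCLIP without input normalization. Before rejecting either product, make libraries on both and see whether they agree as well as replicates do.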